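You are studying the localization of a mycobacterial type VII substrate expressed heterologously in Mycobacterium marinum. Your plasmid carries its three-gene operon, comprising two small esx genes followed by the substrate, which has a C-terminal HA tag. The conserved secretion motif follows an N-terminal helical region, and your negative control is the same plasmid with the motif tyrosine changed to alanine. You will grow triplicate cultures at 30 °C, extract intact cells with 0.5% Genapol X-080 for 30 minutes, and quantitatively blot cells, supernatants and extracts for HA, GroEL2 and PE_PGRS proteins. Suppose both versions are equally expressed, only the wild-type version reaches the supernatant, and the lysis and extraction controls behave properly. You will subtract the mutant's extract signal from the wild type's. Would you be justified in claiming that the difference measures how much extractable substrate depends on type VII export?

Subtraction works if the mutant's extract contains the same background as the wild type's and none of the exported protein. Equal expression removes the worry that the mutant is simply scarce. GroEL2 argues against appreciable lysis, and the PE_PGRS signal shows that extraction worked in both strains. I can therefore trust that release into the supernatant needs the tyrosine.

But what would HA in the mutant's extract represent? GroEL2 reports on soluble cytoplasm, so it cannot tell me whether Genapol removes some unexported substrate lodged in the envelope. That matters because the two strains need not hold equal amounts of unexported protein. They make the same amount, but the wild type sends some away while the mutant keeps it all.

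Suppose each makes 100 units, and the wild type releases 60, displays 10 on its surface and retains 30. If detergent recovers the surface protein plus a tenth of the retained pool, I get 13 units from the wild type and 10 from the mutant. The difference is 3, although export supplied 10. These figures are only illustrative, and the error shrinks if little is secreted, but triplicates would reproduce it faithfully. Scaling to the cell signal would help only if stalled mutant protein were as extractable as wild-type protein awaiting export, which I don't know.

Nor does an empty supernatant prove that the mutant never reaches the surface. Any residual export that left protein attached to the cell would also be subtracted as background, again making my answer too small. Both concerns would fade if the mutant's extract were nearly blank, but none of the stated results guarantees that.

I would not make the claim on these facts alone. I will run the experiment, report all three fractions as shares of each strain's total, and call the difference the net effect of the mutation on extractable substrate. I am confident in that narrower description, while the amount delivered by type VII export could be considerably larger.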